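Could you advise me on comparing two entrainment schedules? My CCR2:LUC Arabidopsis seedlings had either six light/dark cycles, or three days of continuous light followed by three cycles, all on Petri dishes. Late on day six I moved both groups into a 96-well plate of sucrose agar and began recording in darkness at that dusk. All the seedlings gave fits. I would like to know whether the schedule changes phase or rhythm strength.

Additional cycles become a concern when seedlings spend them inside the wells, where they can weaken later rhythms and shift peaks about an hour later apiece. Yours all took place on Petri dishes, and both groups went straight into recording, so use the standard comparison.

Fit both groups over the same window of at least three cycles. Compare second-peak phase and mean relative amplitude error, giving confidence intervals. With no failed fits, those means omit nobody. You can attribute a reproducible difference to the schedules.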